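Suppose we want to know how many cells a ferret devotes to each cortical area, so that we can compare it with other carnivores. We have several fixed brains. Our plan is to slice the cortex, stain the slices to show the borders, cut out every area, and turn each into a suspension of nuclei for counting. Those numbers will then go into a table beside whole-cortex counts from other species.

Leave one hemisphere of every ferret unsliced, and count its cortex whole, using matching boundaries. You need that reference because slicing and fine dissection can lose nuclei even when you collect every visible scrap. In mouse cortex the shortfall can be a quarter or more, enough to pass for a species difference. Divide each animal's intact count by its summed areas, and multiply each of its areas by the result, assuming symmetric sides and even loss. The rough mouse factor of 1.4 may not suit a larger brain, so measure your own.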